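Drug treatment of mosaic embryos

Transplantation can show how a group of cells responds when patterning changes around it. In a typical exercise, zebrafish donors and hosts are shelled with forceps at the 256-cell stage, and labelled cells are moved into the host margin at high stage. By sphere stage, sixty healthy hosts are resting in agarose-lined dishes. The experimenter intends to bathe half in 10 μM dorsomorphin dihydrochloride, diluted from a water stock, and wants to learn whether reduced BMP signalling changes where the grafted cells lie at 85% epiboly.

Before using this salt, establish what lies between the bath and the embryo. When late blastulae are dosed inside their chorions, the response to 10 μM is reported to be greatly weakened, probably because less drug reaches them. That observation has not been quantified, but it is the reason for removing chorions ahead of treatment. These hosts lost theirs at the 256-cell stage in preparation for grafting. The concern therefore does not apply, and ordinary bath treatment can proceed at the intended dose. Pronase would only risk injuring them.

1. Thaw an aliquot of 10 mM aqueous stock and mix 5 μL into 5 mL of E3. Make the control bath with 5 μL of water.
2. Pour each bath into a dish coated with 1% agarose. Use a thin layer, or pre-equilibrate it with the same solution.
3. At sphere to dome stage, divide the hosts at random, about 30 to a dish. Use a wide, fire-polished glass pipette, carry over little medium, and keep the embryos below the surface.
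4. Incubate at 28°C, protected from light.
5. At 85% epiboly, judged by morphology, record the positions of the labelled cells. Fix the hosts in 4% paraformaldehyde overnight at 4°C, then wash them and store them in methanol.
6. Leave a few from each dish to develop. The treated ones should be elongated at early somite stages and have tail defects the next day.

The expected outcome is moderate dorsalization. In fixed hosts, the strong dorsal domain of aldh1a2 should spread towards the ventral midline, and the ventral domain of cyp26a1 should be missing. Staining for cyp26a1 in the margin and anterior neurectoderm does not indicate failure, because the gene is also expressed there. With these routine checks satisfied, graft positions can be compared directly between the two groups.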